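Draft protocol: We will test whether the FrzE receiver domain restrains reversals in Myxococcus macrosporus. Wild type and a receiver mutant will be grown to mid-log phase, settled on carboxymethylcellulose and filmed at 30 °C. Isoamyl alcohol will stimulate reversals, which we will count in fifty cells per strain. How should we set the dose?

Comments: You are stimulating a pathway that may have lost its brake, and reading it by counting switches. Such counts can fall when signal becomes excessive, so an overdriven system can pass for an inactive one.

In M. xanthus, receiver mutants reverse more than wild type at low doses but nearly stop reversing at high ones, probably through over-signaling. If your species does likewise, a dose optimised on wild type would make an inhibitor look essential for activation. That is only a suspicion here, so test whether the phenotype inverts:

1. Titrate both strains and a kinase null from zero through the wild-type plateau, sampling closely around half the plateau dose.
2. If the mutant and wild-type curves cross, compare them on both sides.
3. If mutant reversals collapse, also delete the counterpart of the amplifier FrzZ. Reversals should return if signal was excessive, and stay rare if it was insufficient.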